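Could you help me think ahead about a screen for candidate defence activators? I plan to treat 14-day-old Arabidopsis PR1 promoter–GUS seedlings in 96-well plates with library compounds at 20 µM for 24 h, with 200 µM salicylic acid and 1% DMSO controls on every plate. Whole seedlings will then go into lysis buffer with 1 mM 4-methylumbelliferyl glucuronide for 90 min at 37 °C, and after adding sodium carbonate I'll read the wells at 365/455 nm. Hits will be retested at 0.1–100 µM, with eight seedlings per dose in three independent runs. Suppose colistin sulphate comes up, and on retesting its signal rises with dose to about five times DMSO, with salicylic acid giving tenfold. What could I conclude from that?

Your assay measures GUS that has accumulated under the control of the PR1 promoter. The enzyme releases 4-methylumbelliferone from the substrate, and carbonate stops the reaction and makes the product strongly fluorescent. More signal should therefore mean more promoter activity during the 24 hours of treatment, and PR1 is a standard marker of salicylic acid-associated defence.

With any fluorescence screen, I would ask whether the compound could supply the signal itself. To do so, colistin carried into the well would have to absorb near 365 nm and emit near 455 nm strongly enough to add four times the DMSO reading. It is a cyclic lipopeptide with no aromatic residues or extended conjugation, so it has no suitable fluorophore, even at 100 µM. Nor does it have glucuronidase activity to cleave the substrate. The increase can reasonably be attributed to the reporter.

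The retest is what makes the hit convincing. A single bright well in a library could come from an unusually large seedling or a pipetting error, but those would not produce a rise with dose across eight seedlings per concentration in three independent runs. The tenfold response to salicylic acid confirms that the seedlings were responsive and gives you a scale. Colistin reaches about half that signal, or roughly 45% of the increase above DMSO, although this compares the responses at the doses tested and is not a ratio of potencies.

You could conclude that colistin sulphate is a confirmed, dose-dependent activator of the PR1 reporter in Arabidopsis seedlings, giving about fivefold induction. That makes it a sound candidate defence activator to take forward into studies of its signalling route and whether it protects plants against disease.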